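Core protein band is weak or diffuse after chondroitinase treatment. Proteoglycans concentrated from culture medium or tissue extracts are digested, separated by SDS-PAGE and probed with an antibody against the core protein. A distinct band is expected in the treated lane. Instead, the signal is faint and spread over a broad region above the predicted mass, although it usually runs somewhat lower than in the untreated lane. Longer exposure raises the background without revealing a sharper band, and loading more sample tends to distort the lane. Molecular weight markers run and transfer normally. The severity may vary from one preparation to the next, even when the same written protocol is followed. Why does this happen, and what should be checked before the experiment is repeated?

Incomplete digestion is the likeliest cause, since a partial, variable shift suggests that some chains remain. Check these in order:

1. The preparation may inhibit the enzyme. Residual guanidine, urea, salt or SDS varies between batches. Exchange into 50 mM Tris, 60 mM sodium acetate, pH 8.0, which should also reduce lane distortion. Nucleic acids can inhibit too, and copurify on anion exchange, even from culture medium. If samples are viscous or absorb strongly at 260 nm, treat with Benzonase and 2 mM magnesium chloride for 2 hours at 37 °C, then exchange again.

2. The enzyme may be weak or insufficient. Try fresh, protease-free chondroitinase ABC at 0.1 to 0.5 U/mL for 3 hours at 37 °C with protease inhibitors, then add a second dose.

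3. Other glycans may remain. Add heparin lyases for heparan sulfate, keratanase for keratan sulfate, or PNGase F for N-glycans. Mucin-type glycans can also keep a fully digested core above its predicted mass.

To distinguish these, digest a control proteoglycan such as decorin alone and mixed with sample, then blot for it. Failure in both implicates the enzyme or buffer, failure only in the mixture indicates inhibition, and success in both points to other glycans.

If the band sharpens but stays faint, enrich on DEAE instead of loading more, and use a low-percentage gel with wet transfer for large cores. If the smear survives everything, check antibody specificity with a second antibody or knockout material.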